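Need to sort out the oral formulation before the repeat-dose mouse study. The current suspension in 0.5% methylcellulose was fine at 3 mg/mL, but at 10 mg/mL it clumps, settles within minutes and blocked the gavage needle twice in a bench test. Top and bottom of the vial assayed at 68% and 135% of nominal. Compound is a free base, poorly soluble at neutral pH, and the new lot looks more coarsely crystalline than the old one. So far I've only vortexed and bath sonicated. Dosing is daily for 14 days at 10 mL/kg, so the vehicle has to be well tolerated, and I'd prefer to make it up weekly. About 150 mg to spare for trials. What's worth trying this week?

Your best bet is to wet mill the compound in 0.5% methylcellulose with 0.1 to 0.2% Tween 80. Poor wetting would explain the clumps, and coarse crystals the settling and blockages. Vortexing and bath sonication do little to break crystals.

First compare both lots under a microscope. If available, run XRPD or DSC on a few milligrams, because a different crystal form could change exposure. Then try these in order, at 2 mL (20 mg) each:

- Grind the powder in a small mortar, work it into a smooth paste with a few drops of the Tween vehicle, and dilute gradually. This may be all you need.
- Mill with roughly 0.5 mm zirconia beads, using cooled bursts in a bead beater or overnight stirring. Aim for particles mostly below 10 microns.
- If the particles are fine but still settle quickly, increase methylcellulose to 1%.
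- If suspensions fail, try 20% hydroxypropyl beta cyclodextrin at pH 3 to 4. This works best with a reasonably basic compound, but may raise exposure and soften stools.

Make 5 mL of the winner and assay top, middle and bottom, aiming for 85 to 115% of nominal with an RSD around 5% or less. Also assay a dose delivered through your actual gavage needle. Refrigerate it protected from light, then repeat on day 7 after resuspending, checking for crystal growth and caking. Prepare it daily until that passes.

On dosing days, bring a daily aliquot to room temperature, stir continuously and fill each syringe just before use. Milling can increase absorption, so check exposure and tolerability in a few mice before committing to 14 days at 100 mg/kg.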